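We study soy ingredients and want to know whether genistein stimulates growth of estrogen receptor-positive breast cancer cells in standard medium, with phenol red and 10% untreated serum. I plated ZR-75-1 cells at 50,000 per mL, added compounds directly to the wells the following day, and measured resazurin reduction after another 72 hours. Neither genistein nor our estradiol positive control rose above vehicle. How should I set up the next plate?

Replace all the medium when treatment begins and every 24 hours afterward, using fresh medium premixed with genistein, estradiol or matched vehicle. Start with sparser cultures, around 10,000 cells/mL.

Breast cancer cells release factors that build up and mask estradiol-driven growth, so your flat control need not mean serum estrogen has saturated the receptor. Adding more compound or more medium does not remove those factors. The benefit is unverified for genistein and may differ in your line, so include unchanged wells and check cell counts. Interpret a negative genistein result only once estradiol works.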